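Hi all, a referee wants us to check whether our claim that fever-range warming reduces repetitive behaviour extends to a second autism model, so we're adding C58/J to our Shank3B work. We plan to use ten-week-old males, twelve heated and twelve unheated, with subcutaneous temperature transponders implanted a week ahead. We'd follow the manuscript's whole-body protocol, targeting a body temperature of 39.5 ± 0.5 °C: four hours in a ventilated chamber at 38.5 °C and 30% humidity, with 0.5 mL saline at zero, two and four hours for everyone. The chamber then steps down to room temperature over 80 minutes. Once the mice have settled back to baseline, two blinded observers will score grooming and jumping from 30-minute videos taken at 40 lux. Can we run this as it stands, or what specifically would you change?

Let's start with what carries over from the manuscript. The target of 39.5 °C should, but the chamber setting is only our means of reaching it, and we established that in different mice. At 38.5 °C ambient, a mouse has about one degree of gradient for shedding heat, so it depends heavily on keeping still and spreading saliva. C58/J mice are characteristically hyperactive and jump repetitively. If they keep that up in the chamber, the extra heat could push them past the target, and four hours leaves plenty of time for heat injury. We do not know that this will happen, but our Shank3B results cannot exclude it.

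Does the protocol already protect us? Low humidity and ventilation help evaporation, and saline offsets fluid loss, but none of these caps body temperature. The transponders help only if we read them and act. An overshoot would also damage the inference, because a sick or exhausted mouse jumps and grooms less, which is exactly the result we hope to see.

The other concerns are weaker. Both groups get implants and injections, and a week is a reasonable recovery period. Scoring after the return to baseline could miss a brief effect, but it avoids counting thermoregulatory grooming, and the referee is asking us to extend our existing protocol. Blinded scoring in dim light suits these behaviours, and twelve per group is reasonable for a substantial effect.

So we should not put the full cohort through unchanged. We first pilot about four additional implanted C58/J males, starting a few degrees cooler and raising the chamber gradually until they hold 39.5 ± 0.5 °C for the planned exposure and recover normally. In both the pilot and the main experiment, we read temperatures every five to ten minutes, lower the heat above 40 °C, and remove and cool any mouse that reaches a limit agreed with the vet, say 41 °C, or shows distress. We then run the twelve against twelve at the piloted setting. I am confident the pilot is worth its cost, even though it may show that 38.5 °C was fine.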